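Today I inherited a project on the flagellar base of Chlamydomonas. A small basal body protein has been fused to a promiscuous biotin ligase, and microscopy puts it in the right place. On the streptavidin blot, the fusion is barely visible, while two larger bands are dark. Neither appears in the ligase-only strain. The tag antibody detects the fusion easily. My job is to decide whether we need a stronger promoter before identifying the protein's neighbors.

Raising expression would make sense if the fusion band measured how well the construct works. But each band reflects roughly the amount near the ligase, times a proximity factor, times that protein's ability to accept biotin. The last factor can leave even the bait faint. Correct localization and two specific bands suggest that this ligase is doing its job, so I will keep the promoter.

First I will cut one wide blot into strips, probe them separately with streptavidin and antibodies against the bait and candidate neighbors, and realign them. That will suggest identities for the dark bands and show whether the untagged bait is present but unlabeled.

The most informative step is then to put the ligase on one of those neighbors. If it labels other proteins well but barely marks our small protein, poor acceptance is the likely explanation. If it marks our protein strongly, I should revisit tag position and abundance in the original strain. I cannot borrow the answer from another species, so until then this remains a hypothesis.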